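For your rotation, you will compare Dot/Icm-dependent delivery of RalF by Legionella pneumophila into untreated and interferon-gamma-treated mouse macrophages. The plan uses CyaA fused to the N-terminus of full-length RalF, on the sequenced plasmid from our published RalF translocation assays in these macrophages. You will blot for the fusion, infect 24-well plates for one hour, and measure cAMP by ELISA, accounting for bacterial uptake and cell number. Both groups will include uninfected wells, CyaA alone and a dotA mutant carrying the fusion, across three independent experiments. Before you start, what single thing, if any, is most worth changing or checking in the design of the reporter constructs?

The first concern with a Dot/Icm reporter is whether the tag obstructs the translocation signal. RalF carries that signal at its C-terminus, so putting CyaA at the N-terminus leaves it free. Your plasmid is also sequenced and has already reported translocation in these macrophages, which answers concerns about reading frame, folding and activity. The blot will show whether the fusion is intact and comparably expressed in the wild-type and dotA strains.

Could cAMP rise without delivery? CyaA needs host calmodulin, so it is essentially inactive inside bacteria. Activated macrophages might damage more bacteria and release some enzyme, but you have CyaA alone and the dotA strain in both groups to reveal signal that is independent of translocation. The dotA mutant traffics differently, but CyaA alone in secretion-competent bacteria covers leakage from the normal vacuole. Uninfected wells capture any shift in basal cAMP, and you already account for uptake and cell number. At one hour, differences in replication cannot contribute.

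Interferon-gamma could also change how much cAMP accumulates per delivered molecule, which negative controls would not reveal. Calmodulin and ATP are normally abundant relative to the enzyme's needs, so modest changes in either should matter little. Altered phosphodiesterase activity is harder to exclude, although I don't know that it changes appreciably under your conditions. That is a property of the host cell and would affect any CyaA fusion, so moving the tag or rebuilding the plasmid would not help.

I see nothing worth changing or further checking in the constructs, and the risk of their misleading you is low, so go ahead with them as they are. If the groups do differ, confirm that the difference persists with a phosphodiesterase inhibitor such as IBMX before attributing it to delivery.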